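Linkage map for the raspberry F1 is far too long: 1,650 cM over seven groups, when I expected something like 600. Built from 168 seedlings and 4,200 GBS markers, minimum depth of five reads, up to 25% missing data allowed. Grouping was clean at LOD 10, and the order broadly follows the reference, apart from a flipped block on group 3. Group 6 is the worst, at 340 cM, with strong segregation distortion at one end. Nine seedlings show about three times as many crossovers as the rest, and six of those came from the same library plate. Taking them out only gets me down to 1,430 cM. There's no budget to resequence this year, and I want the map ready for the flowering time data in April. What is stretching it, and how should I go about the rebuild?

Genotyping error is the likeliest cause, especially heterozygotes called as homozygotes, which happens about 6% of the time at five reads. Each isolated miscall looks like two crossovers, so across 4,200 markers even a fraction of a percent explains your excess.

Leave out the nine seedlings, and check their parentage and that whole plate for low depth or contamination. Set calls below about ten reads or GQ 20 to missing, keep markers with under 10% missing, and retain one per tag, dropping those with excessive depth as likely paralogues. Around 1,000 good markers is plenty.

Build each parent's map separately, starting from reference order, with an error probability around 0.01, and blank isolated double crossovers. If filtering leaves gaps, use Lep-MAP3 on genotype likelihoods, which makes better use of shallow reads.

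On group 6, drop markers one at a time and remove those that add several cM. Keep distortion that changes smoothly across neighbours, since it is probably biological and rarely adds much length. For group 3, keep whichever orientation needs fewer crossovers, as the reference may be wrong.

Aim for roughly 600 to 800 cM, or about one crossover per group per parent in each seedling. If it is still long in April, scan flowering time with thinned markers in reference order, since inflation does little harm to detection.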